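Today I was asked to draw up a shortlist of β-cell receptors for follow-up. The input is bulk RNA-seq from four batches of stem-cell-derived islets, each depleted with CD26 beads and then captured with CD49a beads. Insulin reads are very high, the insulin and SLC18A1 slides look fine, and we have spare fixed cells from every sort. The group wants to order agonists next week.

My shortlist depends on whose RNA this is. δ cells can follow β cells through this sort, perhaps making up a sixth of the sample, and SLC18A1 staining would leave them unidentified. Their receptors could end up on my list. Labs differ on this, so I need our own numbers.

I will stain sparsely spread spare cells for insulin, somatostatin and DAPI, score several hundred per batch, and divide somatostatin-only cells by all nuclei. If that share is substantial, I will co-stain each leading receptor with both hormones before we order anything.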